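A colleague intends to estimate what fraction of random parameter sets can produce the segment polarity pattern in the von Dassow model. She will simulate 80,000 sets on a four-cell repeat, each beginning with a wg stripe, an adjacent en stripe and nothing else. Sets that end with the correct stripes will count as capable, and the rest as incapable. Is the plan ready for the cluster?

The words "nothing else" put ci and ptc at zero, although embryos express both before en. In this model that start gets most capable sets counted as incapable. For every parameter set, she should solve for the steady state of ci, CI, CN, ptc and PTC with EN and HH held at zero. Those values go into the three cells outside the en stripe, including the wg cell, while the en cell keeps zeros for all five. This yields about six times as many successes, so she should add the solve before submitting.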